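Thresholds suited to prominent examples tend to delete the less obvious ones.

Ultrasound can map blood vessels by locating injected microbubbles. If software retains only a fixed number of the brightest signals per frame, a faint layer of vessels may disappear, probably because noise and clutter outrank its bubbles.

In bacterial sequencing, an abundance cutoff can be raised until a control mixture shows the right diversity. The control's members are all common, however, so that setting strips real, rare species from natural samples. Both filters look successful on the easy cases.

**Exercise**

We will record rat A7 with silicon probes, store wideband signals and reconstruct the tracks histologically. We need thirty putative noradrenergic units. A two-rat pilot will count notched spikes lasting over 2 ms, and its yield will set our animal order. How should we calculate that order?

**Solution**

The calculation inherits a filter that favours showpiece cells. Smooth or briefer noradrenergic spikes are the dim bubbles and rare species here. With glass electrodes, notches are often absent and durations overlap between classes. If probes behave similarly, we will underestimate yield and order too many rats.

Recount the pilot using the relative lateness of the trough. Filter at 0.3–3 kHz, orient the main peak upward, and divide onset-to-trough time (D3) by onset-to-zero-crossing time (D2). Candidates exceed about 1.7 with glass, so check for a gap with probes and recalibrate. If one appears, count the candidates located among tyrosine hydroxylase-positive neurons, and divide thirty by their number per rat.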